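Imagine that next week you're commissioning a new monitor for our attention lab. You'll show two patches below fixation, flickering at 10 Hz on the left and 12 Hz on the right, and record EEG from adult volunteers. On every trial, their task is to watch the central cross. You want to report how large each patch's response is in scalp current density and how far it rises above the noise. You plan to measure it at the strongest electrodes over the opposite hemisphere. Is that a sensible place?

Yes, it is. Now, some of you will recognise this display and hesitate. When people are asked to attend to one patch or the other, the increase due to attention appears on the same side as the patch, although the response itself is biggest on the opposite side. Someone searching for that increase at the strongest electrodes can miss it, and should run a cluster-based permutation test over the whole head.

But look at what your volunteers are doing. They watch the cross throughout. You have no attended-versus-unattended contrast to locate. You are describing the response itself, and the contralateral peak is exactly the place to describe it.

So average the trials, compute the spectrum, and find the posterior maximum for each frequency, on the right for 10 Hz and on the left for 12 Hz. Choose the electrodes with half of the trials and measure with the other half, so that lucky noise doesn't flatter the result. Divide power at the flicker frequency by the mean power in nearby bins. Then report the power and that ratio at your peak electrodes.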